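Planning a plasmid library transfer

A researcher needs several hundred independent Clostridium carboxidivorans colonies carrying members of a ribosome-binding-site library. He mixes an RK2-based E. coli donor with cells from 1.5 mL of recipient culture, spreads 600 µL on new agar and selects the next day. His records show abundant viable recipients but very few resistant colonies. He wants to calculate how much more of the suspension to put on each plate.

Write the expected colony count as N × c × t × r. Here N is the number of recipients, c is the fraction held against donors, t is the probability of transfer and establishment given contact, and r is the fraction recovered as colonies.

The product c × t × r may be only a few per million, so N must be large. However, N equals concentration times volume, and extra liquid probably lowers c by leaving cells afloat. Adding suspension can thus cancel much of its own benefit.

It follows that concentration should rise while water falls. Pellet about 40 mL of each partner, wash the donor anaerobically and combine them in roughly 100 µL. To absorb that liquid, the agar needs more than surface drying, so leave plates unsealed at 37 °C for one to two days before making them anaerobic. Spread the cells and let them dry completely over 12–20 anaerobic hours at 37 °C, unbagged.

The contact mechanism is an inference, and the amounts are borrowed from C. ljungdahlii. Test the prediction by holding N constant across fresh and dried plates at two volumes, in triplicate.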